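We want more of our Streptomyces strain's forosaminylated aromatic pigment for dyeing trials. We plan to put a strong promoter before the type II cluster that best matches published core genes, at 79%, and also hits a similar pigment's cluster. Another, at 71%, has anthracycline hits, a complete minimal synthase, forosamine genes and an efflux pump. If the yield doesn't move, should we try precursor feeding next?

Before feeding anything, revisit how you chose the cluster. You relied on the parts that all these pathways have in common, and likeness there probably owes more to shared descent than to a shared product. Database hits can also rest on only a fraction of a cluster. The actual source can come second on every core gene and show no hit to a structural relative, although labs have had mixed results and you would need to check.

In your strain, the runner-up encodes both a backbone synthase and your pigment's unusual sugar. An unchanged yield could simply mean that you had boosted an unrelated pathway, and you would be blaming precursor supply without cause.

I would assume for now that the 71% cluster makes the complete pigment, with no backbone borrowed from the other. Verify by tblastn that counterparts of SpnO, SpnN, SpnQ, SpnR and SpnS sit together there, near a glycosyltransferase. Compare expression of both clusters in cultures that do and don't make pigment. If expression is too low, overexpress a SARP family activator in several media, alongside an empty-vector control. Then knock out the ketosynthase whose expression follows the pigment. If production stops and complementation restores it, move your promoter work to that cluster.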